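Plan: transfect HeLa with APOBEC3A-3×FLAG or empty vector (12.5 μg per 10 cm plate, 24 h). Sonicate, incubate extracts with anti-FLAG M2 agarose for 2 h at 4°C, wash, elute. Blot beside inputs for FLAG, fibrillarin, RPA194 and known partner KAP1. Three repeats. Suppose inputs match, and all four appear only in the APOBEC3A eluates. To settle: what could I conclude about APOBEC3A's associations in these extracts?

Your empty-vector comparison deals with the most obvious concern, which is that abundant nucleolar proteins such as fibrillarin can stick to agarose or the antibody. To explain your result, that background would have to occur only in the APOBEC3A samples, three times over, despite matched inputs. That is unlikely. Recovering FLAG and KAP1 also shows that the pull-down captures the bait and preserves a known association.

The more substantial issue is what holds the proteins together. APOBEC3A binds single-stranded DNA and RNA, fibrillarin sits in ribonucleoprotein particles, and RPA194 engages ribosomal DNA and nascent RNA. Sonication shortens nucleic acids but leaves fragments long enough to carry several proteins, so bridging could plausibly account for some or all of the signal. That would undermine a claim of direct binding, but a bridged complex is still an association in the extract.

Overexpression and mixing of compartments during lysis could also allow contacts that are rare in an intact cell. This would matter for a claim about endogenous APOBEC3A in nucleoli, but your question is about these extracts, so it doesn't change the answer.

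You could conclude that APOBEC3A-3×FLAG reproducibly co-immunoprecipitates fibrillarin, RPA194 and KAP1 from transfected HeLa extracts, and therefore associates with each, directly or indirectly, under these conditions. The result would not establish that all four occupy one complex or that the associations occur at endogenous levels. If you later want to know whether they depend on nucleic acid, split an extract and compare recovery with and without Benzonase, supplying magnesium and confirming digestion. You don't need that experiment to report the association itself.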